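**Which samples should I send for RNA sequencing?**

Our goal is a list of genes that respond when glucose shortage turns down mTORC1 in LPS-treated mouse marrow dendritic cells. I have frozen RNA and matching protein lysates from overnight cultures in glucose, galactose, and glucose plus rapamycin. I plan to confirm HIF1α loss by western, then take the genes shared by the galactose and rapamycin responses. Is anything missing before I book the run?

**Best answer:** Galactose-fed dendritic cells keep mTORC1 on, because their respiration supplies enough ATP to avoid triggering AMPK. They lose HIF1α anyway, through another glucose requirement. Your quality check would therefore pass, and shared HIF1α targets could make the overlap convincing, although the galactose samples never underwent the shutdown you want to study.

Prepare new cultures in 0–2 mM glucose without any substitute sugar, alongside 10 mM controls. Before sequencing, verify that they are viable, with increased pACC (AMPK activity) and decreased pS6K (mTORC1 activity). Intersect that response with your rapamycin list.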